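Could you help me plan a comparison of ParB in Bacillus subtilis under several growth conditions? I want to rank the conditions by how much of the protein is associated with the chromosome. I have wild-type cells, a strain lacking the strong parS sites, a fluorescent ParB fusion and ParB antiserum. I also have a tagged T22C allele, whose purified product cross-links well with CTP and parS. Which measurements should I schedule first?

Most people would start by treating the T22C cells with BMOE and ranking the dimer fractions. Expect signals near background, even with every parS site present. The reaction captures gates that are currently closed, and much of the chromosome-associated ParB appears to be open. Adding E78Q or E111Q produces plenty of dimer, but closed clamps then accumulate off DNA as well. Neither version measures loading.

Schedule this instead.

1. Grow cells with normal, untagged ParB under each condition, alongside the strain lacking parS as your baseline.
2. Perform ChIP with your antiserum, since tags can reduce enrichment. Use qPCR to determine recovery relative to input at each parS site, its flanks and a distant locus.
3. To rank total association, sequence the ChIP material, preferably with a spike-in. Subtract background and sum over the full width of every enriched region. A lower peak may simply reflect wider spreading.
4. Check the ranking by measuring fluorescence in foci divided by total cellular ParB fluorescence.

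Describe the outcome as relative occupancy.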